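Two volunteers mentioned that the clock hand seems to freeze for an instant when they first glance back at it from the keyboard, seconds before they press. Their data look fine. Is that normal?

Yes, that is almost certainly chronostasis, the stopped-clock illusion. The first thing you see after a rapid eye movement seems to last slightly longer than it really does, so the hand appears to pause. It is over in a fraction of a second and won't affect a press made seconds later.

Keep their data. Just ask participants to rest a finger on the key and keep their eyes on the centre of the clock throughout each trial, so they have no need to glance down.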